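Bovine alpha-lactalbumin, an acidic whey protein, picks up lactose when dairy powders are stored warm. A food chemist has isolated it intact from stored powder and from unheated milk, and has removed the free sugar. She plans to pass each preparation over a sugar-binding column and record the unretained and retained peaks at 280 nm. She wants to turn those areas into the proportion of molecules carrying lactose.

Let g be the glycated proportion, c its capture efficiency on boronate, and n the proportion of unmodified protein that sticks. With complete elution, retained area divided by total area equals cg + n(1 − g). This approximates g when c approaches one and n approaches zero.

The customary 250 mM ammonium acetate with magnesium can raise n. Therefore, begin with 100 mM alone at pH 8.6, and reduce salt while unheated-milk binding falls and replicates agree. Elute with about 400 mM sorbitol. These values come from another protein, so verify capture and selectivity by measuring intact masses in both fractions.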